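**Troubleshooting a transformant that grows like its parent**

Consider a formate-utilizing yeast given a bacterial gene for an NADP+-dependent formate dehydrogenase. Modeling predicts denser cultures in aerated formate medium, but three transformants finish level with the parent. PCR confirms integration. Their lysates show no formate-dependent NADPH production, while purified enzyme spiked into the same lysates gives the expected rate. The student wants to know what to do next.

An NADPH-supplying enzyme can sometimes hide its own benefit by raising reactive oxygen species, especially during aerobic growth on formate. An active construct that leaves growth unchanged therefore merits comparison with its parent, with and without antioxidant. That explanation requires the enzyme to be making NADPH.

Here the lysates have no activity, and the spiked control shows that the assay works. The cells have gained neither extra NADPH nor any stress from it. Parental growth is just what one would expect, and ordinary expression troubleshooting is the right course.

Sequence the cassette to check the promoter and reading frame. Measure transcript in formate medium, then look for protein in soluble and insoluble fractions. Missing transcript suggests changing the promoter or integration site. Transcript without protein suggests poor translation or degradation, while insoluble protein suggests misfolding.

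Once activity is detectable, repeat the growth comparison. Only if growth remains flat does oxidative stress merit attention, and since its link to NADPH varies among laboratories, it would then need measuring directly.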